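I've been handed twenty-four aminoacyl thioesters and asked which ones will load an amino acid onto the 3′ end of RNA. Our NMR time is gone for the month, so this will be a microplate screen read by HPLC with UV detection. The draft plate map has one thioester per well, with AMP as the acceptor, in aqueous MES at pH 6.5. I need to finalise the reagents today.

The acceptor needs changing, whatever the detector. AMP looks like RNA, but its phosphate monoester strongly suppresses this reaction, probably because the extra charge raises the diol's pKa. I'd discard useful thioesters. RNA's last residue carries a singly charged diester, and diesters react much like plain nucleosides.

I'll use unprotected adenosine, since its 5′-OH barely competes: about 20 mM, or 2 mM if solubility demands, with 200 mM thioester for at least a day. Reports vary between labs, so I'll keep a few AMP wells for comparison and confirm hits on duplex RNA.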